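Impairments can persist in fruit flies whose lethal mutation has supposedly been rescued. The affected transcript encodes two proteins, and a mutation assigned to one also lowers the other, possibly by altering the RNA's stability. Supplying the first leaves the second deficit untouched.

The protein TDP43 offers a similar surprise. Stripping the aromatic residues from its disordered segments stops it forming droplets and impairs splicing, yet droplets are largely dispensable for that splicing. Two tryptophans removed along the way have a job of their own. In each case, one change conceals two losses.

Consider a worked case.

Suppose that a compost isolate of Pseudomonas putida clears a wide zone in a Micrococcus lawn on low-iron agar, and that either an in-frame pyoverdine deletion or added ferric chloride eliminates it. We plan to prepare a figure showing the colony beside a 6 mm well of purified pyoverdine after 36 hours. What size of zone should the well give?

Any forecast here extrapolates from what a disabled system lacks to what one component can do. Because functions share supports, that tends to overrate the component. Pyoverdine stands where the droplets stood, and an unnoticed antimicrobial could match the tryptophans or the fly's partner protein. The well might therefore equal the colony, or give hardly any zone and be dismissed as a bad preparation.

Disabling pyoverdine synthesis can abolish a distinct inhibitor, by an unproven mechanism, and iron suppresses the same pathway. Neither result predicts the pure compound's potency. Expand the single well into a series spanning the colony's output, with verified purity and iron-saturated and solvent controls. Check other low-iron media for pyoverdine without antagonism. If realistic doses give weak zones, the caption should say that inhibition requires the gene and low iron, and that the main inhibitor is unidentified.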